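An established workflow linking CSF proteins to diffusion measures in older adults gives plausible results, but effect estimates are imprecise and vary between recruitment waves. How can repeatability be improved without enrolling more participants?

Start by checking whether the waves really disagree. Fit one pooled model with wave and a protein-by-wave interaction, and plot the slopes with confidence intervals. Small waves scatter widely by chance, and if that explains it, the pooled estimate is your answer, although the interaction test has limited power.

For excess variation, I'd look first at assay batches. Rerun stored aliquots in duplicate with one reagent lot, randomizing waves across plates and including two pooled CSF controls on each. Aim for CVs below 10%. If sample is scarce, bridge with 20 to 30 samples per wave. Check tube type and freeze-thaw history too.

Next, reprocess all scans through one pipeline with motion, eddy current and distortion correction. Use eroded tract masks, plus free-water correction if you have multishell data. ComBat can handle scanner changes, provided they aren't confounded with participant characteristics.

Then compare the waves on age, diagnosis and vascular burden. Prespecify age, sex and head size as covariates, and test adding ventricular volume and a reference protein such as Aβ40, since CSF space and overall protein level can confound the association. One primary diffusion composite will usually be steadier than many separate tracts.

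Rescanning about 20 existing participants will show whether averaging repeats is worthwhile. If reliability already exceeds roughly 0.9 for both measures, sample size is the limit, and meta-analysis with another cohort will help most.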